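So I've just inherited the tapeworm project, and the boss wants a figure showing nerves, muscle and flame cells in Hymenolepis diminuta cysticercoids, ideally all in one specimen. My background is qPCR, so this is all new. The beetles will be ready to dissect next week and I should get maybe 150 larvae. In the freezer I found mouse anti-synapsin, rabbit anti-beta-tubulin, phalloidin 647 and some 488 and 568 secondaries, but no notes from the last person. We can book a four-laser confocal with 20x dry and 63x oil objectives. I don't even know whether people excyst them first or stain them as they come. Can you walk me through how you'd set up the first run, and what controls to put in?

I'd excyst most and stain about 30 intact, since the cyst wall hinders antibodies. Dissect into saline, give 10 to 15 minutes in 1% pepsin in saline at pH 2, rinse, then use 0.5% trypsin with 0.3% sodium taurocholate in Tyrode's, all at 37°C. They usually emerge within 30 minutes. Try ten first.

Rinse well, fix in 4% formaldehyde for two hours at room temperature, and wash in PBS with 0.3% Triton. Permeabilize in 1% SDS in PBS for 20 minutes. Skip proteinase K, which can weaken synapsin and erase tubulin staining in nerves while flame cells stay bright. That applies to schistosome cercariae but is uncertain in tapeworms, so compare a few larvae given Triton alone.

Wash again in the Triton buffer, and block for two hours with 5% serum added. Avoid methanol, which ruins phalloidin staining. Incubate with synapsin (start at 1:50) and tubulin (1:200) for three days at 4°C. Wash for a day, then add anti-mouse 488 and anti-rabbit 568 (1:500), phalloidin (1:100) and DAPI overnight, checking first that your secondaries match those species. Wash again and mount in antifade with spacers.

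Synapsin should show nerves, phalloidin muscle, and tubulin the flame cell tufts plus some nerves. Recognize flame cells by the actin collar around each tuft.

Allow ten larvae for a no-primary control and ten for each stain alone to check bleed-through. Fully stain about 30 excysted larvae and keep the rest in PBS with azide, since these antibodies are untested. Change solutions under a dissecting scope, as larvae vanish easily.

Find specimens at 20x, then scan channels sequentially at 63x with 0.3 µm steps, within a day or two because phalloidin 647 fades in storage.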